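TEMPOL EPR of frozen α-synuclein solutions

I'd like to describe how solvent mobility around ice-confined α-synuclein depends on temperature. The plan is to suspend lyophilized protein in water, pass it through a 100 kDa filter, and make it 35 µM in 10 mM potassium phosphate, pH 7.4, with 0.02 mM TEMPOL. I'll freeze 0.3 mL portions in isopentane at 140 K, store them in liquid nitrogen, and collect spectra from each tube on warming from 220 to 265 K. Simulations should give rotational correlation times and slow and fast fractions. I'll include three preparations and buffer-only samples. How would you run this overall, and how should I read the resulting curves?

During freezing, growing ice excludes protein, phosphate and TEMPOL into thin interstitial regions. Motion effectively stops in liquid nitrogen, then returns on warming as those regions soften and expand.

Each step could leave a memory through ice coarsening or protein association. However, the bulk ice never melts, and local solvent mobility should adjust within a few minutes of equilibration. Slow restructuring is likeliest near 265 K, after most data have been collected, and identical warming schedules keep tubes comparable. It is unlikely to dominate the large temperature dependence.

TEMPOL also samples concentrated phosphate, which outweighs the protein roughly threefold. Buffer alone may therefore show mobility transitions, but the planned blanks reveal these.

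The plan is sound. Transfer tubes cold into a precooled cavity, use roughly 5 K steps with fixed waits and nonsaturating power, and repeat a few temperatures on cooling to measure any hysteresis. Expect broad, nearly rigid spectra to narrow on warming, with shorter correlation times and a growing fast fraction. Differences from buffer indicate how confined α-synuclein alters its solvent surroundings. The fractions represent probe populations rather than water volumes or protein conformations, and correlation times near the rigid limit are only lower bounds.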